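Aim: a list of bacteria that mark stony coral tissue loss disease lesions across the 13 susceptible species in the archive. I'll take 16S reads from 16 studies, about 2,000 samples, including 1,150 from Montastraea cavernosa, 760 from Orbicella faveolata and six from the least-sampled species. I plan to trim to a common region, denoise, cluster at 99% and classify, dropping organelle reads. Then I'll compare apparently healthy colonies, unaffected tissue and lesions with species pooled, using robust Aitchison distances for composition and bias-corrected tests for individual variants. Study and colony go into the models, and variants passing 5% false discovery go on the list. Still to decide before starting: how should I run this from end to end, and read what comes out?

The sample counts determine what pooling can mean. Montastraea cavernosa and Orbicella faveolata supply 1,910 of about 2,000 samples, roughly 95%, leaving about eight each for the other eleven species. Pooling would be harmless if lesions changed alike in every host, but coral microbiomes differ substantially among species. A variant enriched only in the two dominant hosts could easily pass 5% false discovery, while one marking lesions in all eleven others could be missed. Study and colony terms do not fix this, and neither does a species term alone, because these adjust baselines and dependence while leaving the disease effect dominated by the same samples.

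Combining studies poses a second risk. Trimming does not remove primer or extraction bias, which can rival the disease signal. The study term handles this reasonably only where a study contains both lesions and comparison tissue.

The work should therefore start with a table of independent colonies by species, study and tissue state. Remove primers, trim to the shared region, denoise each run separately, merge, cluster, classify and drop organelle reads. Features clustered at 99% should be reported as clusters, since they are no longer exact variants. Run the robust Aitchison comparisons and bias-corrected tests within each adequately sampled host, accounting for study and colony. Compare lesions with unaffected tissue from the same colony, and separately with apparently healthy colonies. Then compare effect sizes and intervals across hosts, and check pooled results with the two dominant species removed.

As planned, the output will essentially be a lesion list for M. cavernosa and O. faveolata, and cannot establish markers across 13 species. Report markers shared by those two, host-specific markers, and tentative support elsewhere, treating nonsignificance in sparse hosts as unresolved. The broader claim needs more colonies of the other species, and even consistent markers may be secondary colonizers of dying tissue.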